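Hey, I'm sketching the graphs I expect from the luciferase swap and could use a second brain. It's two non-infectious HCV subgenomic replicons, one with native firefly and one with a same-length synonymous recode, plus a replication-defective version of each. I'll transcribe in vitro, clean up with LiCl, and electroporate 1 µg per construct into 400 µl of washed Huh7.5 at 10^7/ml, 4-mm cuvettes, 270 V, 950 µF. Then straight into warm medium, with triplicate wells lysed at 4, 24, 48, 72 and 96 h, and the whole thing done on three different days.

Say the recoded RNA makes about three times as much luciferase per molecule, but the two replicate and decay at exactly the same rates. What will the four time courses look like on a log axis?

I think of the light as active luciferase, which turns over within hours and so roughly tracks RNA abundance times output per molecule. At 4 hours that RNA is mostly input, and later it is mostly replicated copies.

Could unequal delivery mimic or hide the difference? Each cuvette has its own efficiency, but same-length RNAs in the same cell preparation should typically differ by roughly tens of percent. A consistent threefold bias over three days is unlikely, and delivery would mainly shift a curve without changing its shape. If recoding did nothing, I'd see the matching curves overlap within that scatter.

So I'd draw two pairs. Each replicating construct starts near its defective partner at 4 hours, perhaps dips at 24, then climbs and levels off around 72 to 96 hours. The defective curves fall steadily. Within both the replicating and defective pairs, the recoded curve runs parallel to the native one, about 0.48 log units higher, with no widening gap. The defective curves converge only as they reach instrument background, the native one first. Dividing each curve by its own 4-hour value should collapse the four into two, one replicating and one decaying.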